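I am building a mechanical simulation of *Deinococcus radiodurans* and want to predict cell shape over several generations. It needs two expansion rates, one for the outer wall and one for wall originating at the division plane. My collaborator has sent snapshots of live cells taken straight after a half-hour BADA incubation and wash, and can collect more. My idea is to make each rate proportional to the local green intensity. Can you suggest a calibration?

No intensity calibration will supply both rates. BADA leaves these septa essentially dark despite their growth, so your simulation would freeze a region that really expands.

Ask for a new pulse with 15 µM Nile Red present during its second half, making every septum visible. Your collaborator should image separate aliquots just after washing and one measured doubling time, T, later. Use about 40–50 freshly separated, symmetric pairs per time, from independent cultures, with no new septal ingrowth.

At the start, measure a single cell's green wall, G₀, and red-only septum, R₀. At T, measure the green and red-only totals, G₁ and R₁, around the outside of a daughter pair, excluding the partition between them. Obtain lengths by fitting ellipses to the membranes and integrating √(a²sin²t + b²cos²t) over each arc, where a and b are the semi-axes and t is the parametric angle.

Your average lengthening rates are (G₁ − G₀)/T and (R₁ − R₀)/T, using mean lengths. They assume immobile label and normal doubling. The dark-septum pattern is not widely verified, so confirm it in the starting green channel.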